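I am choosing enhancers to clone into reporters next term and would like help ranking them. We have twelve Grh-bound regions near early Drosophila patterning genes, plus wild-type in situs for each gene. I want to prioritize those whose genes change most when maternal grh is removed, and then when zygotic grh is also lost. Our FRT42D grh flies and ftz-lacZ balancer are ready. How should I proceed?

Your ranking depends on obtaining correctly identified embryos. Skip the standard 2R ovoD stock, which is lethal over grh and probably carries an insertion there. Induce clones with hsFLP in FRT42D grh/FRT42D ubi-GFP larvae, cross the adult females to non-GFP males, and manually collect embryos lacking fluorescence before fixation. They will be scarce, so combine probes.

Rank first on stage-matched embryos from wild-type fathers. With heterozygous fathers, missing ftz-lacZ stripes may simply reflect maternal Grh loss. Rank zygotic effects only once a validated marker labels the expected half.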